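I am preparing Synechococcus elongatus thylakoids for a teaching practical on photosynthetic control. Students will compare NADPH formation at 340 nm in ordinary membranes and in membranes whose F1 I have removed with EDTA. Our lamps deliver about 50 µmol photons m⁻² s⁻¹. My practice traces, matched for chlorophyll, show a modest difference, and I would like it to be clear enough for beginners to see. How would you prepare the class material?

Strip thoroughly, then give the membranes their phycobilisomes back. EDTA releases these antennae as well as F1, leaving uncoupled membranes short of light under your lamps. More EDTA alone will hardly help. Replacing the antennae may turn a gain of about a third into a doubling.

1. Make the antenna stock first, working at 20 °C in 0.8 M potassium phosphate, pH 7.0. Give the lysate 30 minutes in 2% Triton X-100, clarify it, and spin it through a 0.25–2 M sucrose step gradient for 16 hours at 150,000 × g. Keep the blue band between 0.75 and 1.0 M.
2. Find its contents in mg/mL. Phycocyanin equals (A615 − 0.474 × A652)/5.34, and allophycocyanin equals (A652 − 0.208 × A615)/5.09.
3. Dilute thylakoids to 20 µg chlorophyll/mL in 10 mM sodium phosphate (pH 7.5), 5% sucrose, 5% betaine and 5 mM ascorbate. Add 10 mM EDTA for an hour at 4 °C, then sonicate on ice in six 30-second bursts at 50% duty.
4. Wash twice, spinning for an hour at 150,000 × g. Use 10 mM MgCl₂ instead of EDTA from now on.
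5. Restore antennae to both the treated and ordinary membranes, since isolation also depletes them. This is the decisive step. Each milliliter needs 5 µg chlorophyll and phycobilisomes providing about 18 µg phycocyanin and 9 µg allophycocyanin. Pellet after 20 minutes of darkness at room temperature.
6. Read A340 at 30 °C against a dark sample, using 5 µg chlorophyll/mL, 10 µM ferredoxin, 1 µM ferredoxin-NADP⁺ reductase and 2 mM NADP⁺.
7. Increase the phycobilisomes until rates stop climbing, and immunoblot for F1 and phycobiliproteins.

These amounts come from Synechocystis, so check them before class. Run reconstituted ordinary membranes with 2 mM ADP, with and without 5 µM FCCP. Your finished preparation should come close to the FCCP rate.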